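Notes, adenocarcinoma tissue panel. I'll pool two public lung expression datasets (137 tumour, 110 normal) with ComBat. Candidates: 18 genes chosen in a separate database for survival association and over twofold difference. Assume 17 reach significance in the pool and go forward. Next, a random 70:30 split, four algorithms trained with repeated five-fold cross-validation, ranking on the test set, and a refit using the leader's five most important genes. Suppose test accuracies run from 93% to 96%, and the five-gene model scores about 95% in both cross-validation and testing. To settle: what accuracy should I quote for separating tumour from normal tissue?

I picture the tissue first. Its vessels are clamped, it sits warm and hypoxic during resection, and it waits for the pathologist before being preserved. Stress transcripts rise and some RNA decays. Could the classifier be reading that history? Handling would have to differ systematically between tumour and normal tissue and rival expression differences of over twofold, already seen in another database. Over minutes to an hour, tumour cells remain tumour cells, and normal lung retains its alveolar and capillary makeup. I expect the distinction of interest to survive well.

Next I wonder about information reaching the test set. The significance filter used all the samples, but the candidates were chosen elsewhere and 17 of 18 passed, so it made almost no selection. ComBat also sees the test samples. That could matter if tissue class largely coincided with dataset and labels guided the adjustment, but provided both datasets contain both classes, a few location and scale estimates cannot manufacture separation this strong.

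Choosing the leader on the test set adds some optimism too. However, about 74 test samples means that 93% to 96% spans only two samples, and even the worst algorithm does well. The five-gene cross-validation is slightly flattered by choosing genes on the same training data, but the test result agrees. I'd put the total optimism at roughly one or two percentage points, smaller than the sampling uncertainty.

I would quote about 95% accuracy for the five-gene model, with a rough 95% confidence interval of 87% to 98%, corresponding to around 70 of 74 correct. I'd describe it as internal validation for separating adenocarcinoma from normal lung in these pooled datasets, noting that the test set also ranked the algorithms. That is an entirely credible figure for tissues this different.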